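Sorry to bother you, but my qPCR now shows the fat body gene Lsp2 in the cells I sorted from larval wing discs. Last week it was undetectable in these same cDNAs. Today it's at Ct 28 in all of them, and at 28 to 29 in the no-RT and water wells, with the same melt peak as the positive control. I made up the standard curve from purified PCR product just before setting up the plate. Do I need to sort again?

No, you don't need to sort again. This is almost certainly carryover from the purified PCR product. The water wells contain no material from your cells, yet give the same product at about the same Ct, and these cDNAs were negative last week.

The remaining question is whether it reached only that plate, a shared reagent or the cDNA tubes.

- Discard the water, working primers and master mix aliquot you opened today, and bin the plate still sealed.
- Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave for ten minutes, then rinse with water. Ethanol won't destroy DNA.
- Using fresh reagents, filter tips and pipettes that haven't handled PCR product, run four to six water wells. If they're clean, repeat the cDNAs with no-RT controls, a reference gene and fat body cDNA as the positive.
- If water stays clean but the cDNAs amplify, those tubes were probably contaminated today, so remake cDNA from leftover RNA.
- If water still amplifies, replace the primer stocks, ideally with a pair outside the old amplicon.

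In future, dilute standards at another bench and load them last, with the sample wells covered and the cDNAs put away. Last week's result stands, provided its positive control worked.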